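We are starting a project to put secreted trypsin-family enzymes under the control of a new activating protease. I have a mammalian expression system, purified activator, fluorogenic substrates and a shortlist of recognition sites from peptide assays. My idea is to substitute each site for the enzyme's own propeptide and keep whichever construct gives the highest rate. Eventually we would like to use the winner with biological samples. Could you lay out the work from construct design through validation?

The most important change is to include trypsinogen's acidic, enterokinase-cleavable propeptide upstream of each new site. Simple substitution can lower expression and leave activity severalfold weaker or undetectable, so you could discard a good site because of its scaffold.

1. Assemble signal peptide, acidic propeptide, candidate site and mature enzyme, in that order. Retain the whole native propeptide for trypsin, and add the acidic segment for related enzymes. The new cut must expose the exact mature N-terminus, thereby removing everything before it.

2. Place the purification tag at the C-terminus, a position that trypsin tolerates.

3. Compare your sites in this scaffold, logging yield and activity per milligram separately. If both are low, question the scaffold, since matching protein mass does not match activatable zymogen. Before rejecting a site that failed without the propeptide, test it with and without the segment in parallel.

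4. Set the incubation from time courses with and without activator. Allow for anything from a few hours to about a day. Do not assume that weak activity reflects self-digestion, as activated granzyme B, and trypsin in 1 mM calcium, can stay active for weeks at 37°C.

5. Fit substrate saturation curves and calculate the signal window as activated Vmax divided by untreated Vmax. A working construct may give tens to around a hundredfold, with Km changing little.

6. Check propeptide removal by immunoblot, and establish the cut position by N-terminal sequencing.

7. Challenge the construct with other proteases likely to be in your samples. An upstream cut may activate it despite the inserted residues. Enterokinase can activate it even more strongly than the intended protease, which rules out samples containing enterokinase. Serum inhibitors can also block activators such as prostate-specific antigen.

Experience with this design is narrow, and neither the mechanism nor the size of the yield gain is established. Start with it, but include a matched construct lacking the segment to measure the benefit for your enzyme.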